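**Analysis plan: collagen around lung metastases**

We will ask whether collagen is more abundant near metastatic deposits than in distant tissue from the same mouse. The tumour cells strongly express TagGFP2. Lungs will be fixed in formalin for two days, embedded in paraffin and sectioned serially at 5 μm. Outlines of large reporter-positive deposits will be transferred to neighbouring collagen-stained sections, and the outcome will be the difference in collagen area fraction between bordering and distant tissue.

Deposits would ordinarily be outlined by immunostaining every level, at the price of an overnight step that may leave the outlines much the same. In vaccinia-infected mouse lung, strongly expressed TagGFP2 can be seen directly after this processing, with a distribution similar to that shown by antibody. Because findings differ between labs and strong reporters sometimes lose nearly all signal, we will verify direct imaging in our tumour cells before using it to define regions.

**Preparation.** Each level will supply sections for direct imaging, collagen staining and reserve. Lung bearing unlabelled tumours will serve as the negative control. Imaging slides will be held at about 60°C until the wax has just melted. For persistent wax we will try two 3-minute changes of xylene, subject to signal surviving on a spare. Slides will then spend about 3 minutes in each of 95% ethanol, 75% ethanol and distilled water before mounting in aqueous antifade with DAPI. We will omit blocking, antibodies and heat retrieval, the last of which may quench the reporter.

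**Imaging.** DAPI will guide widefield imaging. Exposure will sit just beneath saturation for the brightest cells and be identical for controls. Accepted signal must follow cell boundaries and clearly surpass unlabelled tumour. Objects bright in both green and red will be excluded as probable autofluorescence.

**Verification.** A known positive section will be compared with the negative and with its immunostained neighbour. This matters most, since a missed deposit would put tumour-bordering collagen into the distant category. Many missed cells will mean outlining by antibody throughout. Absence by both methods will prompt checks of expression and antibody performance.

**Analysis.** Following agreement, native images will provide the outlines, and reserves will be stained wherever signal is weak, absent or equivocal. We will then report bordering minus distant collagen fraction, with each mouse contributing one value.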